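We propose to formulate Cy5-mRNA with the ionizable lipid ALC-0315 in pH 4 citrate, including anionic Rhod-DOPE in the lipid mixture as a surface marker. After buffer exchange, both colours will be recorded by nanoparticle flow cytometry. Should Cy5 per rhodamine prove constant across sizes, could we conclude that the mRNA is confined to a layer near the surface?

This inference depends on a dye conjugate settling where its parent would. An attached group can bring its own attractions: coupling a short antigen peptide to an antibody can make it bind immune cells that lack the antibody's target.

Your conjugate may likewise find a new partner in the protonated ALC-0315. If dye and RNA both filled the interior, you would get a constant ratio and report a layer that does not exist.

With MC3, premixed Rhod-DOPE tracks volume and gives a nearly flat ratio, probably because its charge carries it into the core during acidic mixing. Your lipid needs its own test. Please add a batch with labelled PEG-lipid, an area reporter in MC3 particles, and plot log dye against log Cy5. If RNA and rhodamine both follow volume, the slopes should be about 2/3 for PEG-lipid and 1 for rhodamine.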